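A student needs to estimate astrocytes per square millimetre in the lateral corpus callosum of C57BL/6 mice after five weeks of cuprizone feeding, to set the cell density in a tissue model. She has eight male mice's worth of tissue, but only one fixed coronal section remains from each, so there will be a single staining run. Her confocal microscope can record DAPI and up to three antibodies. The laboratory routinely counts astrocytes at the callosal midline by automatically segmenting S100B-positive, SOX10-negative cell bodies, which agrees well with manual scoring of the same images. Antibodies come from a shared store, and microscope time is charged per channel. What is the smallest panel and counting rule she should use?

The quantity required is an absolute density, so any astrocyte that the stain misses lowers the figure passed to the model. Agreement between automatic and manual scoring shows that the software finds the cells visible in an image. It cannot show that all astrocytes are visible, because both methods depend on the same S100B signal.

False positives are already well handled. S100B also labels oligodendrocyte lineage cells, and precursors are abundant after five weeks of cuprizone, so SOX10 must stay. Microglia and macrophages crowd the lesion but generally lack S100B, and requiring a labelled cell body around a nucleus excludes most engulfed debris. A microglial channel would therefore add little. DAPI is needed to separate neighbouring cells and to distinguish somata from thick processes.

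False negatives are harder to dismiss. S100B expression varies with astrocyte location and state, and nothing stated establishes its coverage in demyelinated lateral callosum. Reactive white matter astrocytes usually express GFAP strongly, so GFAP should reveal cells with weak S100B. GFAP alone outlines somata poorly, and counting its area would confuse hypertrophy with number, but it works as a second route to identifying a nucleus. With no tissue left for restaining, that channel is worth its charge.

One section per mouse limits anatomical coverage, but eight animals can still give a useful mean. Section thickness affects any count per unit area, so the figure needs a stated optical depth.

She should use DAPI, S100B, GFAP and SOX10. Count each SOX10-negative nucleus once if its surrounding cell body is positive for S100B, GFAP or both, scoring GFAP-only cells manually and ignoring passing processes. Divide by lateral callosal area at a fixed, stated depth, then average across mice. Undercounting by S100B alone is an unproven risk, but plausible enough to justify the third antibody.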